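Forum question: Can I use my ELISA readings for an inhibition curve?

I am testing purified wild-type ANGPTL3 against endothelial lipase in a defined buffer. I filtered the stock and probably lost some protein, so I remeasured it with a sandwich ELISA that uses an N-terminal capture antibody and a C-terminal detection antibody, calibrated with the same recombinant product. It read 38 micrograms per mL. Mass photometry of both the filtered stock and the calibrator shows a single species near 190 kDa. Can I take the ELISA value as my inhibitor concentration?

Best answer: Readings like yours arise when two antibodies bind different sites on ANGPTL3, so any chain carrying both sites can give signal, whether or not it belongs to a trimer. That causes trouble in human serum, where the most abundant form appears to be full-length monomer. Endothelial lipase inhibition requires trimers, so an ordinary sandwich overstates the active pool there. For serum, you would use one monoclonal for both capture and detection, which leaves monomers without a free detection site.

Your mass photometry settles the matter for this stock. A single species near 190 kDa is the intact trimer, and your calibrator is in the same form. There is no appreciable monomer pool to inflate the reading, so you can use it as planned.

Divide ng/mL by 190 to obtain nM trimer. Your 38,000 ng/mL corresponds to 200 nM. Prepare serial dilutions, include a control without ANGPTL3, and fit the remaining lipase activity against the final concentration in each well. State that your IC50 is expressed per trimer.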